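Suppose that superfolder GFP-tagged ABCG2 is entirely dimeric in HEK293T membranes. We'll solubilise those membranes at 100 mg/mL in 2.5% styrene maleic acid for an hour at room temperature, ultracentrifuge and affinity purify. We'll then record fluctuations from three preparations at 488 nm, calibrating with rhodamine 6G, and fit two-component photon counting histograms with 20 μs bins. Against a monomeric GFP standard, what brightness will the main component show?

Your histogram measures brightness per diffusing particle, so the first question is whether each particle holds one dimer. Splitting is unlikely, because ABCG2 has an extensive dimer interface and an intersubunit disulfide, and the polymer extracts it with its surrounding lipid. Trapping several dimers is possible, but a disc roughly 10 nm across has little room for a second. Either process would have to affect a large share of particles to shift the main component, and occasional aggregates should fall into your rarer, brighter second component.

Not every GFP will be fluorescent. If a fraction p is, dimers carry a mixture of one and two working fluorophores, and their apparent brightness is about 1 + p times the monomer's. With p at roughly 0.7 to 0.9, that gives 1.7 to 1.9. Most tags would have to be dark for the dimer to look monomeric, which is unlikely for superfolder GFP.

Movement during a bin can also lower apparent brightness, particularly for the faster standard. However, 20 μs is short beside typical transit times of roughly 100 μs or more for free GFP and several hundred for the particles, so the ratio should shift by only several percent.

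Expect the main component to be close to twice as bright as monomeric GFP, probably about 1.8 times, in all three preparations, with the standard measured in the same buffer at the same laser power. That is the reading expected of a dimer.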